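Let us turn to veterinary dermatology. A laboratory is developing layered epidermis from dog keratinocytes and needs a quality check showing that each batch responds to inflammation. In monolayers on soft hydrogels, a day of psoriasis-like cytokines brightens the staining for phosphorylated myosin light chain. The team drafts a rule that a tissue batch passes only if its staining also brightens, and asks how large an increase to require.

Before choosing a size, they must establish the direction. In human keratinocytes, these cytokines can raise this signal in a monolayer yet reduce it in stratified epidermis within a day. The draft rule could discard every responsive batch. Soft hydrogels offer no protection, possibly because the cells still grip matrix, whereas cells in upper tissue layers hold on through junctions that inflammation loosens.

The human evidence is limited, and we cannot assume that dogs match it. So have the team prepare independent canine tissue cultures, with monolayers beside them. They should confirm that their antibodies recognize the canine Ser19 and Thr18/Ser19 phosphorylated forms, and locate each signal in untreated sections. At 24 hours, they subtract background and calculate treated over control within each model, inspecting every layer for broken cell outlines. Induction of IL-8 tells them independently that stimulation succeeded.

Could nuclear YAP or damaged junctions settle the direction more quickly? No, because both can appear whether phosphorylation climbs or drops. The acceptance range has to come from the tissue measurements themselves.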